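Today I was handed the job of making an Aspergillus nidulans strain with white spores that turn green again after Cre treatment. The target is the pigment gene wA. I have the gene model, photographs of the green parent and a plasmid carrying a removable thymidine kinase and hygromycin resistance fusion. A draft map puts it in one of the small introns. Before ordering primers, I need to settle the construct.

Getting white spores should be easy from either an intron or just upstream. What will be left when I want green again? One loxP, 34 bp, plus any linker. I cannot assume splicing will dispose of that. In a tiny intron it can badly reduce function despite untouched splice signals, perhaps by forming a hairpin. I could get perfect excision and pale colonies.

So I will move the junction to about 7 bp ahead of the start codon, once I have verified that codon, and delete nothing. The scar may cost very little there. I will keep the loxP sites in the same direction, strip spare linker and read through the excised allele for new start codons.

After purifying a correctly targeted white transformant, I will treat protoplasts with and without Cre and select on fluorodeoxyuridine. Two outside primers and one cassette primer will identify excisants, whose band should exceed wild type by the scar length.

This preference rests on little evidence, and labs disagree. I will therefore inoculate several excisants, the white parent and wild type equally, and follow when and how strongly they colour before fixing my scoring rule.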